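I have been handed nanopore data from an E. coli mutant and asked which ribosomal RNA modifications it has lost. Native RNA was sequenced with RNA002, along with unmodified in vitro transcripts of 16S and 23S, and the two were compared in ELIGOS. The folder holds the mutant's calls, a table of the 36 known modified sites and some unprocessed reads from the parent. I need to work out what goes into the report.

First I must process the parent identically, because a missing call only means something where wild type gives one. Subtracting the mutant's calls from the table would invent about five losses.

I expect the parent to lack calls at the three m5C sites, 16S m4Cm1402 and 23S m6A1618. I mustn't write off all m6A, though, since 23S m6A2030 is normally called. Results vary between labs, so I'll check this pattern in our reads.

I'll start at an odds ratio of at least 2.5 and an adjusted P of at most 0.00001, tune on the parent's known sites, and look about five nucleotides either side of each. Uncalled sites are undetermined if the parent also lacks them or coverage is poor. The remaining absences are candidates.

For those, I'll compare error rates. Matching the transcript supports loss, an intermediate value suggests partial modification, and matching the parent suggests a threshold artefact. If A2030 has dropped, I'll examine rlmJ and its promoter, then request a site-specific assay such as SELECT.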